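A measurement can fail because of the company that a molecule keeps.

Veterinary laboratories look for gut parasites by copying their DNA from cat faeces. Other faecal ingredients can pass through the extraction kit and hinder the copying, concealing an infection. Washing the starting material with chloroform and methanol eases the problem.

Antibiotic hunters use glowing bacteria whose light changes when their membranes are punctured. Sour, lactate-laden broth can dim and distort that light, for unknown reasons, producing misses or false alarms unless it is neutralised. The chemistry may differ, but in each case the sample's surroundings corrupt the answer.

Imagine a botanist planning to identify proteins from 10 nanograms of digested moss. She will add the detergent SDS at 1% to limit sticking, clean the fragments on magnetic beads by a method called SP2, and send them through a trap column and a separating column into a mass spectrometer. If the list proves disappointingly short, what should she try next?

Before assuming that too little sample arrives, she should ask what arrives with it, since an obstructed detector can look just like an empty tube. Her counterpart to the faecal residue and the broth is probably detergent that escapes washing. Broad peaks would support that suspicion. If she blamed sticking and added more SDS, she would be feeding the likely cause.

The safe dose depends on how much sample there is. At 250 nanograms, even 5% is manageable, but at ten, 1% wipes out roughly three quarters of identifications. She needs no solvent pretreatment or neutralisation, just a different additive. Polyethylene glycol, or PEG, can more than recoup the clean-up losses. She should blend equal parts of sizes 200, 400, 600, 3000, 4000 and 8000, add 0.01% or 0.1% to fresh, SDS-free digest before the beads, and keep the lower dose if it works equally well.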